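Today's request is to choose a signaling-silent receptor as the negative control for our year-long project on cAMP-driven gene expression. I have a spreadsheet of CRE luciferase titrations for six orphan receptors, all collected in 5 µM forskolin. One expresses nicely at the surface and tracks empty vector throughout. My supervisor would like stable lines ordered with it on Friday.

That order assumes flat means silent. Simultaneous Gs and Gi activity could balance at this forskolin level, then push our "negative" control up or down under other conditions. Before ordering, I'll retitrate the candidate at 0, 5 and 50 µM, expressing luminescence relative to equally treated vector. Gs shows best at the bottom and Gi at the top. I'll also uncouple Gi/o with pertussis toxin to uncover stimulation, and separately use forskolin-responsive Gαs/olf knockouts to uncover inhibition. It qualifies only if everything stays flat while known Gs and Gi receptors respond properly.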